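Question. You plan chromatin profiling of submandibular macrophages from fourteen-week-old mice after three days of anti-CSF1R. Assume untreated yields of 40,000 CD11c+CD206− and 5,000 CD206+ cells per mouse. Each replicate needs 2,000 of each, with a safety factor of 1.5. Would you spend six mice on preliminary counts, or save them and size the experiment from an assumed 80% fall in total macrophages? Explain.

Model answer. The second option applies an average to its components. Averages are dominated by common cells, and mature populations can differ in their immediate need for a signal that all required during development.

Uniform 20% retention predicts 1,000 CD206+ cells per mouse, so three mice would supply the necessary 3,000. Yet at 5% CD206+ retention, twelve are needed, although the total barely changes. Every replicate would fall short.

Choose the preliminary counts. Brief blockade markedly depletes CD11c+ cells, but laboratories find anything from relative sparing to marked loss of CD206+ cells, so either could limit yield. Budget provisionally for twelve mice per replicate. Give three pilot mice the intended regimen and three isotype, and count each subset absolutely. Divide 3,000 by each treated yield per mouse, round up, and use the larger number.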